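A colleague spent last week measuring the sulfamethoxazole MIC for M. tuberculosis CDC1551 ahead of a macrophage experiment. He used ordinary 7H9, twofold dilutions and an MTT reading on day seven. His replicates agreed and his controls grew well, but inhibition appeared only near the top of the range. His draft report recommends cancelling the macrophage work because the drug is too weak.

Cancelling is premature. CDC1551 has defective MetH, and vitamin B12 represses its backup methionine synthase, MetE, apparently trapping folate and sharply increasing sulfonamide susceptibility. Macrophages seem to supply B12, whereas 7H9 has none.

He should measure MICs without B12, with cyanocobalamin titrated from 1 µM, and with B12 plus 1 mM L-methionine, alongside MetH-intact H37Rv. Each condition needs a growing drug-free control. A large drop confined to CDC1551 and persisting with methionine would support trapping over simple starvation. He should then test both strains in macrophages before judging the drug.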